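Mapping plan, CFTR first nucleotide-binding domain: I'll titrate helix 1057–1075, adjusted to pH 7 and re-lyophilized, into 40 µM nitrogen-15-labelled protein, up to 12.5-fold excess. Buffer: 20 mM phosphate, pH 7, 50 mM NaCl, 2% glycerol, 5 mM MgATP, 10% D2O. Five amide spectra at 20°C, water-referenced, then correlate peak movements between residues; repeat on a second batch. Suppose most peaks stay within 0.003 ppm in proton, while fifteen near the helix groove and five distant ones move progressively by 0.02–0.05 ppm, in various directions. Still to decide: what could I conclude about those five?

The five can be reported as real, peptide-dependent changes in chemical environment away from the groove. If they follow the same titration curve as the fifteen, they support allosteric coupling between the groove and those positions.

With shifts this small, could drift in the water reference be responsible? Water moves by roughly 0.01 ppm per degree, so this would take the equivalent of several degrees, building up with each addition. More decisively, a referencing error moves every peak by the same amount in the same direction. Here most stay within 0.003 ppm, which caps any common offset at about that size. The five move roughly 7 to 17 times further, and in different directions. Referencing cannot produce that pattern, so water referencing is adequate. Neutralizing the peptide beforehand also guards against a progressive pH change.

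For the analysis, plot each of the five against the groove residues across the five spectra, check for straight peak trajectories and a shared concentration dependence, and confirm that the same residues move in the same directions in the second batch. Place them on the structure to see whether they cluster or connect to the groove.

Wording, if these agree: "Helix 1057–1075 perturbs fifteen residues around the groove and five distant residues in concert, consistent with an allosteric response to binding." The shifts locate the response, but do not measure the size of any structural change or by themselves exclude a weak second contact.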